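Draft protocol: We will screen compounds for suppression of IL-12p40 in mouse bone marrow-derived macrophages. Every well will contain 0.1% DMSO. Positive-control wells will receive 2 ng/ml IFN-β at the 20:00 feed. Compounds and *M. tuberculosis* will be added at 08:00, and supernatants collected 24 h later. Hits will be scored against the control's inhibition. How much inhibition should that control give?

Comments: Solvent effects are covered, because DMSO is matched throughout.

The control, however, reaches the cells long before the stimulus it is meant to oppose. A regulator given that much time can change how cells receive the stimulus, so its usual effect may not hold. Here IFN-β has twelve hours, in which it probably primes the macrophages. Expect p40 above infection alone, which would make the inhibition scores meaningless.

In this system, IFN-β suppresses p40 and TNF-α when given near infection, but enhances them when given 8–12 h ahead, although IL-10 rises either way. The evidence for the reversal is limited, so include a pilot in the revision.

1. Move IFN-β to 08:00, with the bacteria.
2. Put untreated infected wells on each plate, with identical medium changes.
3. Divide control p40 by the value in those wells, expecting a ratio near one third.
4. Confirm that suppression on a pilot plate before committing the compounds.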